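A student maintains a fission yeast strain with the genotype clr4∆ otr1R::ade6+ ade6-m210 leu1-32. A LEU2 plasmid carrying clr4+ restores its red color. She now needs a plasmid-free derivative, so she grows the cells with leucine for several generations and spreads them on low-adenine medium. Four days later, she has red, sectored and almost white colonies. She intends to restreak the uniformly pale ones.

Question 1: When would taking the palest colonies be a poor way to find cells without heterochromatin?

Answer: It is a poor way when the endogenous allele is ade6-DN/N. In that background, clr4∆ remains distinctly pink despite having no H3K9 methylation. Whiter colonies may have chaperone or transcription defects, or a silenced pigment gene, so one picks pinks that match clr4∆.

Question 2: Does that concern apply to her plate?

Answer: It does not, because her strain carries ade6-m210. With this allele, cells lacking Clr4 are faint pink to nearly white. Losing the plasmid removes their only copy of clr4+, so the pale colonies are just what she should expect.

Question 3: What should she do next?

Answer: She should restreak the uniformly pale colonies as planned and confirm that they no longer grow without leucine. Reports of colony shade do not fully agree across labs, so she should include the untransformed clr4∆ strain on the low-adenine plate to check how it looks on her medium.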